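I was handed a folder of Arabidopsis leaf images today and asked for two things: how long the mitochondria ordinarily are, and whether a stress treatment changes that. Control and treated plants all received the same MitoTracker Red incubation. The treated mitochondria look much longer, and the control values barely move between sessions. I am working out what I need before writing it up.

Those steady controls tempt me, but this dye can make mitochondria appear bigger and more elongated, and every session would repeat that error. For ordinary length, I need unstained plants stably expressing a mitochondrial fluorescent protein, matched for cell layer and light history. I will take each plant's median and average those. The evidence is too slight to supply a correction factor, so I will compare stained and mock-stained reporter plants myself. My folder can still reveal a strong stress response, although I will confirm its magnitude with the reporter.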